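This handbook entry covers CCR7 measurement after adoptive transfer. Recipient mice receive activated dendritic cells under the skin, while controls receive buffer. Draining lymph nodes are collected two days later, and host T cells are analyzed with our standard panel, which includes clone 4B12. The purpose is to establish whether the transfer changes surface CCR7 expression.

1. Keep suspensions on ice, because warmth allows ligand release and receptor recycling.
2. Prepare acid and mock aliquots from every mouse. This pairing is essential: transfer can raise local CCL19, which can mask CCR7 from 4B12 and make direct staining underestimate expression.
3. Verify masking by loading control cells with CCL19 on ice, since not every lab finds it.
4. Pilot 15–60 seconds in ice-cold 0.2 M acetic acid, 0.5 M NaCl. To limit damage, use the minimum that restores loaded cells' staining and preserves viability, lineage markers and unloaded cells' signal.
5. Treat the acid aliquots for that time, giving mock aliquots cold buffer. Add excess cold buffered medium immediately and wash twice to remove acid and freed chemokine.
6. Stain identically, with viability dye to exclude dead cells and fluorescence-minus-one tubes to establish each aliquot's background.
7. Report both background-subtracted medians, S, by subset. The index 1 − S(mock)/S(acid) approximates the masked fraction.
8. Read recovery to washed control levels as likely occupancy, and declining controls as possible damage. Investigate residual gaps with permeabilized staining and mRNA, because acid cannot expose internalized receptor.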